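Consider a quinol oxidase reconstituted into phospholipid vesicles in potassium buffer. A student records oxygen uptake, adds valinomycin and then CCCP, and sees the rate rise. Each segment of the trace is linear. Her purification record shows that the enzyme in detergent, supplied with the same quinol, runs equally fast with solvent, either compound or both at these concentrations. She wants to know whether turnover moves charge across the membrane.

The usual approach is to divide the rate with both ionophores by the rate before their addition, and its flaw is the assumption that neither acts on the protein. Valinomycin can directly inhibit a quinol-dependent NO reductase, for example, cancelling the acceleration that comes from collapsing the gradient. High NO can hide that acceleration further by preferentially slowing uncoupled vesicles.

Neither difficulty applies to this oxidase. No gradient can form in detergent, so the unchanged rates in the purification record show that the compounds leave the enzyme alone. The substrate is oxygen, and the linear segments show that its falling concentration is not altering the rate.

The student should therefore use her traces as recorded. She fits the slope before valinomycin and the slope after CCCP, then calculates the respiratory control ratio as uncoupled rate / coupled rate. A value reproducibly above 1 means that turnover builds an opposing gradient. With the ordinary check that the donor system is not its source, this supports electrogenicity, although it does not establish proton pumping.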